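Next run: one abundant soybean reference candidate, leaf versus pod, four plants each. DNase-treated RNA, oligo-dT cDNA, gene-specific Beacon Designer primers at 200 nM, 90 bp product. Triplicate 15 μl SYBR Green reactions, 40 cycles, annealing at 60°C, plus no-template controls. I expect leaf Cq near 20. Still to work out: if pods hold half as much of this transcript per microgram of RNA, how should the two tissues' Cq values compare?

SYBR Green fluoresces when bound to double-stranded DNA, and Cq is the cycle at which that signal crosses a fixed threshold. With an efficient reaction the product doubles each cycle, so half as much starting template needs one more cycle to reach the same threshold.

The dye would also report primer-dimers or off-target products, but to shift Cq they would have to be a sizeable share of the DNA by cycle 20 or 21. With designed primers at 200 nM and annealing at 60°C, dimers usually appear after cycle 30, if at all. Ten cycles later corresponds to roughly a thousandth of the signal, and the no-template controls would show unusually early dimers. A mismatched target is likewise poorly placed to compete with an abundant, perfectly matched one. Neither should disturb this comparison.

For equal RNA input and similar reverse transcription yield, pod Cq minus leaf Cq is log(2)/log(1 + E), where E is the amplification efficiency. At 100% efficiency the difference is 1.00 cycle, and at 90% it is 1.08 cycles, so ordinary variation in efficiency hardly changes the prediction.

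Technical triplicates should agree to roughly 0.2 cycle. I will average them for each sample and compare tissues using the four plants as the replicates. Individual plants may scatter by a few tenths of a cycle or more, so the shift will be clearest in the means.

Pods should come up about one cycle later than leaves, with a Cq near 21 against 20. That gap would count against using this gene alone as a reference across the two tissues, because normalizing to it would make an unchanged target look twice as abundant in pods.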